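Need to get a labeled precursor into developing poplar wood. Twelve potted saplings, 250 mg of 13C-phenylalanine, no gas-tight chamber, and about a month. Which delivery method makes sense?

I'd feed directly into the stem through a small reservoir over a bark flap. This puts your limited supply beside the developing xylem, whereas a soil drench would lose much of it to microbes.

1. Practice with dye on one sapling, keep two as unlabeled controls, and label nine. About 25 mg each leaves 25 mg for a pilot.
2. Prepare filter-sterilized 10 mM phenylalanine, about 1.7 mg/mL, giving roughly 15 mL per tree. Freeze it in aliquots.
3. On an actively thickening internode, lift a narrow flap, nick the outer xylem under liquid, and enclose the site in a sealed, foil-covered collar.
4. Supply about 1 mL daily for two weeks, moving to a fresh site if uptake stalls. Keep the trees well lit and watered.
5. Allow a week's chase, then peel the bark and scrape developing xylem at several distances above the site. Take the underlying new wood too, since it holds the earlier label.

Mark the fed side, because labeling will be strongest in a strip above it, and analyze the wound zone separately, since wound lignin is atypical.

A cotton wick threaded through the stem is easier if collars leak. If you need high enrichment more than intact trees, feed cut shoots 1 to 2 mM for a few days. Lignifying tissue near the cut may capture much of the label, so check short segments from the base upward before pooling them.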